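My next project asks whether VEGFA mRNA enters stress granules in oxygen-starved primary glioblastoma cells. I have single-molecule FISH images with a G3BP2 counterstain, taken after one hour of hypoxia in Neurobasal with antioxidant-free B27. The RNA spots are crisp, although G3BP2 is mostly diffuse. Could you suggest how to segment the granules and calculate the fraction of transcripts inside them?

You may have almost no granules to segment. Neurobasal itself contains about 0.23 mM pyruvate, which can suppress their formation during hypoxia whichever B27 you use. Repeat the exposure after rinsing the cells and giving them an hour in serum-free, high-glucose DMEM with glutamine but no pyruvate, and fix immediately afterward. As this effect is not broadly established, include your original medium, a 1 mM pyruvate add-back and normoxic partners for each. Then outline cytoplasmic foci positive for both G3BP2 and TIAR, and divide the transcripts inside by all cytoplasmic transcripts.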